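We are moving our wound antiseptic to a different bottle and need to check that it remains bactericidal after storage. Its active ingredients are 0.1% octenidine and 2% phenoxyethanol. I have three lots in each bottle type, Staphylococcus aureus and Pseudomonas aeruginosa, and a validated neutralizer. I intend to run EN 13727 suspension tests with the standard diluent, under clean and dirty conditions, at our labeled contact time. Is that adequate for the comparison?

Yes, run it as you have described. The standard loads become misleading when a dilute hypochlorite or hypochlorous acid rinse is being judged for use in exudate. There, the result depends on how much chlorine the load consumes, and neither albumin nor albumin with red cells behaves like peptide-rich wound fluid. Your actives are octenidine and phenoxyethanol. They do not rely on reactive chlorine, and their killing at this strength is not expected to depend appreciably on which of these loads you choose.

Prepare the bacteria in the usual diluent. Combine one volume with one volume of load, using 0.3% albumin stock for clean conditions and 3% albumin with 3% erythrocytes for dirty conditions. After two minutes, add eight volumes of antiseptic. Neutralize at the labeled time and plate, including the normal controls.

Test both bottle types in the same session. Report each lot's log reduction against the standard's requirement, giving a lower bound wherever counts fall below the counting limit. If all lots pass, the new bottle meets this check.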